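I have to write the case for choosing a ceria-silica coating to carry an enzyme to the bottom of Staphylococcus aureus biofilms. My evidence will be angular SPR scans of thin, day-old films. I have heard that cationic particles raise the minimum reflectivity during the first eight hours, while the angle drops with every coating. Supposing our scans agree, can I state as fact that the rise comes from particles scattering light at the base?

No, I can only call scattering or absorption at the base the likely cause, because biofilm restructuring could also raise reflectivity. I will measure the change in the unscaled dip minimum from injection, subtract the particle-free control, and describe a sustained rise as early evidence of strong interaction. An angle above baseline at 24–48 hours would support accumulation at the base. Claiming early arrival requires hydrated imaging at 3–4 hours of parallel cationic, anionic and particle-free channels, with particle brightness calibrated. I will argue for the coating on interaction strength and keep "likely" in the explanation.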